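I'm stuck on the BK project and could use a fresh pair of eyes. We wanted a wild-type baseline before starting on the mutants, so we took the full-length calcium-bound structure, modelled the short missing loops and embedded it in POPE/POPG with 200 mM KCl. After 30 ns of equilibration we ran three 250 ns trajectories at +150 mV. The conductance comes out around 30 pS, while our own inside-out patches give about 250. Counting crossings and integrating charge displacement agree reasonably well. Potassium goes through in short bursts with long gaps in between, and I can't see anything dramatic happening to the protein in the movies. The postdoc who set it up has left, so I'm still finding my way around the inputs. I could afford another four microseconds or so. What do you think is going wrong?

Probably nothing is wrong with your setup. Standard fixed-charge force fields commonly underestimate potassium channel conductance about tenfold, probably because missing polarisation makes ions stick in the filter. Your 30 pS represents about 20 crossings, so it is imprecise, but longer runs won't close the gap.

Before moving on, compare bursts with gaps in your existing trajectories. A wet cavity and an intact, occupied filter throughout point to the force field. If the cavity dries or lipid tails enter during gaps, check that calcium stayed bound and re-equilibrate with the S6 backbone restrained. If filter carbonyls flip, try weak filter restraints. Also confirm that the field multiplied by the full box height gives 150 mV.

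I'd spend the four microseconds on mutant to wild-type ratios. For pore mutants, a restrained pore-only construct will stretch that budget several times. Use 300 mV and 1 M KCl, with at least three replicates each, and rerun wild type identically. About 100 crossings per construct should resolve a twofold change, with errors taken across replicates. Keep 200 mM for vestibule charge mutants, because high salt screens their effects.

If absolute conductance matters, first spend 500 ns testing charge scaling (ionic charges around 0.75 to 0.8), which can bring currents much closer to experiment.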